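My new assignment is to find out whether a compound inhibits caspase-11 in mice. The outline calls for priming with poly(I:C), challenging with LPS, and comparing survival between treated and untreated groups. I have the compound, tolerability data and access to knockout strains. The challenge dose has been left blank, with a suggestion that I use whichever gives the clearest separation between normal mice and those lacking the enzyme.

The widest separation is tempting, but it would only tell me that death needs caspase-11. It might need TLR4 too, primed or not, and then I could mistake a receptor blocker for an enzyme inhibitor.

I'll fill in the blank by asking how little LPS reliably brings primed *Tlr4*−/− mice to humane endpoints. My pilot will center on 25 mg/kg in PBS and include wild-type and *Casp11*−/− groups, because the evidence behind that number is narrow. The caspase-11 knockouts must still do better than wild types, or I need another readout.

This will cost me effect size. I should expect roughly three in four of those knockouts to succumb, and a selective drug shouldn't beat them. I'll pay for that with numbers, probably 25–30 per group pending a log-rank calculation, and leave the dose alone.

The main experiment needs drug and vehicle arms in both wild-type and *Tlr4*−/− mice, temperature records, and follow-up beyond two days to catch delayed deaths. I'll believe the mechanism if protection holds without TLR4 and direct enzyme measurements agree.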